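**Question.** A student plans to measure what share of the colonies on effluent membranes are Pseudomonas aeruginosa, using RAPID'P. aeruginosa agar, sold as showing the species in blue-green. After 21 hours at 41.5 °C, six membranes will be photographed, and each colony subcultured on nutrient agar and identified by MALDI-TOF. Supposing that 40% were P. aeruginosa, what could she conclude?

**Model answer.** An indicator medium raises the possibility that unusual positives are excluded before being examined, which would make the figure misleading. Binding-site mapping can suffer in this way when real sites are rejected because excess drug fails to block their labelling.

On this agar, a blue-green rule misses most true effluent colonies, which are tinged with brown, and selects mainly other organisms. Counts based on colour therefore need to include brown and be confirmed by restreaking on the same agar, which about a quarter of presumptives fail and nearly all P. aeruginosa pass.

That bias requires colour to decide which colonies are identified. Here each colony reaches MALDI-TOF through a non-selective subculture, so brown targets are counted and blue impostors are correctly named. She can take the result as it stands: about 40% of the colonies on these membranes are P. aeruginosa.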